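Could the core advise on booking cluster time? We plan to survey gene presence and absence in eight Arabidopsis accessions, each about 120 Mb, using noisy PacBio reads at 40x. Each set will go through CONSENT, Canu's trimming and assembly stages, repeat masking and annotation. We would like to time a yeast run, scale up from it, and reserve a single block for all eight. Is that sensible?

The booking depends on a junction in your workflow, where one package takes over midway from another's output. Later stages are developed around their own earlier ones, and may reject material prepared differently. An easy pilot can pass without ever straining that junction.

Your plan has CONSENT standing in for Canu's correction. Yeast may assemble well that way, but with real reads from a genome like yours, expect contiguity in the tens of kilobases and perhaps a third of the sequence missing. The probable reason, still unconfirmed, is that remaining errors fail Canu's overlap and trimming filters. Your survey would score unassembled genes as absent, and the whole block would need repeating.

Please budget for Canu from raw reads, including its own correction, and take the timing from one real accession. If you want miniasm as a cheaper candidate, run it on that accession both after CONSENT and on raw reads with polishing afterwards, since prior correction can break up its contigs too. Check base accuracy, and compare total length and length in contigs over 50 kb with 120 Mb. We will book the other seven once a complete pipeline passes.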